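Left overnight with a tenfold excess of maleimide dye, a protein can become fluorescent even when its intended cysteine is unavailable. The dye settles for amines, and the resulting probe may still pass a binding test. More generally, a treatment trusted to do one thing can produce extra forms that are mistaken for the desired material.

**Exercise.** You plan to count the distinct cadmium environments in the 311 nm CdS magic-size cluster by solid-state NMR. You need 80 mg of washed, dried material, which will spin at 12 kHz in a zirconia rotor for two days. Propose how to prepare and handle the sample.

**Solution.** Purification and the long acquisition stand where the overnight incubation stood. Altered particles correspond to mislabelled protein, since both give respectable signals. You could count their cadmium sites as belonging to the cluster and report too many. The analogy tells you where to look, but supplies no mechanism.

Use phenylacetic acid to make the cadmium precursor, because oleate-capped clusters can partly change into ordinary quantum dots while being purified. The reason is open and findings vary between laboratories. Test an aliquot by absorption before and after each wash and after drying, rejecting any workup that shifts the peak or adds a longer-wavelength band.

Next, protect the isomer. Even as powder it can become the 322 nm form at 50 °C, and spinning warms a rotor by friction. Whether your run would cause switching needs testing. Dry without heat, store cool, calibrate the temperature inside the spinning rotor and hold it at 15 °C or below. Afterwards, confirm that the recovered powder still absorbs at 311 nm.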